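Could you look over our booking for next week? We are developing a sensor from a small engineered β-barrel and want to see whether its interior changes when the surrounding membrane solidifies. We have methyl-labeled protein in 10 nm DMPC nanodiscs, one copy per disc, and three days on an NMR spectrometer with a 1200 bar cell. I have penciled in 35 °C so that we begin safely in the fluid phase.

Change the booking to 25 °C. One barrel can lower the effective melting point of such a disc by around 10 °C, so you already have your safety margin. The pure-lipid midpoint is roughly 60 bar for each degree above 25 °C, and you should add 600–650 bar for the protein. At 35 °C you would run out of pressure about halfway through gelation, whereas 25 °C centers it in your range.

Spend the first day calibrating, since this correction is known for only one protein. Take proton spectra of filled and empty discs at 100 bar intervals after 15-minute equilibrations, and find each acyl-intensity inflection. Cool the filled discs if their signals never drop, and warm them if they begin weak.

On the second day, confirm that warming raises the inflection pressure and that a low-melting unsaturated analog abolishes it.

On the third, collect methyl spectra on both sides of the filled-disc transition, watching for intensity moving into second peaks. Claim gelation only for the outer lipids, because simulations leave the two innermost shells largely disordered.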